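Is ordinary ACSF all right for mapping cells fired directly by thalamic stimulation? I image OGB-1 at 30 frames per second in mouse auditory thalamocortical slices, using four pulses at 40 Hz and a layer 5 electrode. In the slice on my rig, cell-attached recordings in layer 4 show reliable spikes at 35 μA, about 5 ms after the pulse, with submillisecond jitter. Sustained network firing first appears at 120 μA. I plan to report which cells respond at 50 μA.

Go ahead and map at 50 μA in ordinary ACSF, keeping the layer 5 recording running to confirm that each trial is free of sustained firing.

Modest stimulation causes trouble when UP states, the recurrent network bursts, start at less current than direct spikes do. Avoiding them then means losing the direct responders, and you would need strong input with high-divalent ACSF to restrain the network. Your cells already fire reliably and precisely at 35 μA, far below the 120 μA that starts bursts. Extra divalents would raise spike threshold and could hide cells for no benefit.

Center the image on the largest early layer 4 field response and average at least nine clean trials. Accept cells whose ΔF/F clears three baseline standard deviations over approximately 130 ms. Check spike timing in a few of the imaged responders, and end with CNQX plus APV to catch antidromic activation. State the current with your map, remember that intermittently firing cells are easier to miss, and measure both thresholds again in each new slice.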